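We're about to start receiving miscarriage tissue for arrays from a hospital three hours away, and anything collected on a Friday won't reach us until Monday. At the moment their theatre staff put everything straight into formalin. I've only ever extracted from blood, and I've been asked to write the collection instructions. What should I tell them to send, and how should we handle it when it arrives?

Ask for fresh tissue in sterile saline, with no formalin, which fragments and crosslinks DNA. Refrigerated tissue normally gives good array DNA after a weekend.

For theatre staff:

1. Separate the genetics sample before fixing the rest for histology.
2. Send about 1 cm³ of placenta containing villi, plus cord or fetal skin if available and consented.
3. Cover with saline or culture medium in a sterile, leakproof pot.
4. Refrigerate without freezing and send with cool packs.
5. Include maternal EDTA blood, gestation, collection time, consent and wishes for the remaining tissue.

On arrival:

1. Rinse in saline in a safety cabinet, then pick pale, branching villi away from maternal decidua and clot under a dissecting microscope. Arrange some practice with a cytogenetics lab first.
2. Take 10 to 25 mg and freeze the remainder.
3. Digest with proteinase K at 56 °C until dissolved, overnight if needed, then use a tissue column kit with RNase.
4. Check concentration by fluorometry and integrity on a gel.
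5. Run QF-PCR alongside the mother's DNA to detect maternal contamination and triploidy, both of which array CGH can miss.

If tissue arrives fixed, ask histology for a villus-rich block and use an FFPE protocol, expecting more failures. Supplying prefilled pots labelled "NO FORMALIN" helps prevent this.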